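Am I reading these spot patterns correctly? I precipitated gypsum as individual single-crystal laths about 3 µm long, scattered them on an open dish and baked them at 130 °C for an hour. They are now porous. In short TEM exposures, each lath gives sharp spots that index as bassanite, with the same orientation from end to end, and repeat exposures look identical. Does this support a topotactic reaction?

Yes, it does. Orientation tests on gypsum become misleading when the heated crystal is a millimetre or so thick, where confined water is thought to dissolve the interior and redeposit it as random bassanite. Your laths were only a few micrometres long when they entered the oven, so water could leave readily, and no further preparation is needed.

One orientation throughout a porous, originally single lath supports topotaxy, and the unchanged repeats argue against beam damage. Report it for those conditions. To state the exact axis relationship, index the parent as well.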